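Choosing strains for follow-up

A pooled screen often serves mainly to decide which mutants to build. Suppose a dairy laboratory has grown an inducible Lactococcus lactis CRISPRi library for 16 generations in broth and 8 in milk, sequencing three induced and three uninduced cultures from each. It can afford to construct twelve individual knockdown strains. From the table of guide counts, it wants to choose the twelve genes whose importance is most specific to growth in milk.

The shortlist depends on making the screens comparable. Ranking by log2 fold change (LFC) per generation can favor genes needed everywhere, because depletion may level off. A guide stalled at −4 in both media appears twice as costly in milk.

Plot broth LFCs against milk LFCs. A straight trend of slope two permits division. Otherwise, work in counts per million, take each medium's uninduced mean as baseline b, and discard poorly covered guides. Convert every induced abundance x to strain doublings, n = m + log2((x + 0.5)/b), where m is the culture's generations. Align all six induced columns together using limma's normalizeBetweenArrays(N, method="cyclicloess"). From the aligned values n*, rebuild counts as b × 2^(n* − m), rescale to the original read totals, and round. Uninduced counts stay unchanged.

Replot before fitting ~ condition * exposure in DESeq2. A slope near one calls for an induced/uninduced indicator as exposure, whereas a slope near two calls for generations of induction. Choose strains from milk-specific interactions that pass an effect threshold.

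This correction is unbenchmarked and can erase real global differences, so measure each chosen strain's growth in both media.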